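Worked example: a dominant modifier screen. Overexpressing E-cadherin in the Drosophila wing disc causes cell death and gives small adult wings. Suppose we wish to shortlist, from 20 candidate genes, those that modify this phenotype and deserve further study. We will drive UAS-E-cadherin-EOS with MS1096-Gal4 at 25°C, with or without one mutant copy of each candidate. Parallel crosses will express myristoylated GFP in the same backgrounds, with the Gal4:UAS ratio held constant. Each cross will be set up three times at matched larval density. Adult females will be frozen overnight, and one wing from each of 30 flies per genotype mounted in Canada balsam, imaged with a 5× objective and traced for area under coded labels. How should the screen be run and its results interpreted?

MS1096-Gal4 is an X-linked insertion in Beadex, so hemizygous males tend to show stronger expression and can have wing defects from the driver alone. Mixing sexes or driver doses could therefore mimic modification. Here, however, only females are scored, each with one driver copy, and the GFP flies carry the same insertion, so the comparison is sound.

Cross virgins carrying the driver and the relevant UAS transgene to males from each balanced mutant stock, with wild-type crosses alongside. Collect non-balancer daughters, taking about ten from each of the three replicate crosses, and trace their wings before decoding the labels.

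For each background, divide mean wing area with E-cadherin by mean area with GFP. This removes any proportional effect that the mutation has on wing size by itself. Suppose the ratio is 0.60 in the wild-type background. A candidate giving 0.80 is a suppressor and one giving 0.45 is an enhancer. One that shrinks both kinds of wing by 10% leaves the ratio at 0.60 and is not a modifier.

Test the transgene-by-candidate interaction on log area, treating crosses as the independent replicates, and control the false discovery rate across the 20 comparisons. Shortlist genes whose interaction is significant and consistent in direction across all three crosses, ranked by effect size. A negative result means only that losing one copy had no detectable effect. The hits go forward to independent alleles and cell death staining in discs.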